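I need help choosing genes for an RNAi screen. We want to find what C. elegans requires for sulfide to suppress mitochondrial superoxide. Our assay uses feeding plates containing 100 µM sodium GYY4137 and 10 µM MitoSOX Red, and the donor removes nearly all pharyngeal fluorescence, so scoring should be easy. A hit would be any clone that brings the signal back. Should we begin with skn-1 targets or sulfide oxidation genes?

Most people would pick a candidate set and start looking for bright worms. However, your starting phenotype may need no genes at all. GYY4137 can quench MitoSOX on the plate, so even knocking down an essential mediator could leave the animals dark. Establish that there is a biological decrease before choosing clones.

Support for this artifact is sparse, but you can check it directly. Leave worms off four sets of seeded feeding plates, containing vehicle, GYY4137, vehicle plus probe, or GYY4137 plus probe. Prepare and incubate them exactly as for your assay, and compare color and fluorescence. Run the same combinations in buffer with xanthine and xanthine oxidase, since the probe gives little light until oxidized. Divide (GYY4137 plus probe − GYY4137 alone) by (vehicle plus probe − vehicle alone). A ratio reproducibly below one disqualifies the present format.

Next, rebuild the assay so that the reagents never share a plate. This version is unvalidated, so try it on empty-vector animals first.

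1. Rear synchronized L1s at 20°C on dye-free feeding plates with donor or vehicle.
2. At young adulthood, give them three M9 washes.
3. Transfer both groups to identical donor-free plates with 10 µM MitoSOX, based on total plate volume.
4. Stain in darkness only as long as vehicle worms need to show clearly above autofluorescence, since protection may wane.
5. Let them clear gut dye for one hour on seeded plates lacking both reagents.
6. Quantify terminal bulbs in raw images taken at constant settings.

Check that a brief donor exposure immediately before washing leaves control staining unchanged. That tests carryover but cannot exclude effects of internalized donor, so also confirm the decrease with a genetically encoded mitochondrial sensor.

If the decrease holds, screen either gene set with paired donor and vehicle groups for each clone. Measure membrane potential in the pilot and in hits, because knockdowns can alter dye uptake.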